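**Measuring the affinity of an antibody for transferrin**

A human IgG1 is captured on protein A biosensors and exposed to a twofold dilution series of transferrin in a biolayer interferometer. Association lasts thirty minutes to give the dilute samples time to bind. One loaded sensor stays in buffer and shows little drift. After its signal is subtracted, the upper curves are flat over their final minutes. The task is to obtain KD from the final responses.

A KD fitted straight to these responses could mistake a temporary balance of gain and loss for equilibrium. Antigen binding makes certain antibodies detach from protein A faster, which even a stable buffer reference cannot reveal.

Before fitting, follow equally loaded sensors for up to two hours in the highest transferrin concentration, an unrelated protein, and buffer. Include an unrelated antibody in transferrin. If only the matching pair's raw trace declines faster than the reference, measure with covalently coupled antibody instead. Accept the capture plateaus only when covalent coupling reproduces the curve shapes and constants.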